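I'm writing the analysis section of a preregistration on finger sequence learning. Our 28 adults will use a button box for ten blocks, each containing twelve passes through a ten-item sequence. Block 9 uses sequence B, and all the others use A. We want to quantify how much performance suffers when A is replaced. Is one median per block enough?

Register one median per pass, using correct responses. Within two or three passes, participants start accommodating B, and regaining A takes similarly long. Block medians therefore probably make B look easier and the baseline slower.

Specify three outcomes. Initial cost is B's first twenty predictable trials minus block 8's last twenty. Adaptation is B's first twenty predictable trials minus its last twenty, less block 8's corresponding change. Recovery is block 10's curve, with passes 1–3 barred from any baseline.

Because these windows are provisional, include the whole-block contrast and favour it if B's curve stays level.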